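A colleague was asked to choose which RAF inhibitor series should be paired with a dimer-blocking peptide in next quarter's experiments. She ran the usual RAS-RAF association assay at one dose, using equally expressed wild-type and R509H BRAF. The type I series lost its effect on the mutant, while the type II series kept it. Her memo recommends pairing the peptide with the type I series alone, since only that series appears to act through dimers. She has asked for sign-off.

A mutation at the dimer interface can also change how tightly the ATP pocket holds a drug, and it does so unequally across compounds. R509H tends to cost type I inhibitors severalfold in affinity while sparing type II inhibitors. That could produce the split in the memo even if both series rely equally on dimers, so I would hold the recommendation.

The priority is to titrate every candidate against a fluorescent tracer on both purified kinase domains. Measure the tracer Kd for each protein, keep protein well below the IC50, and compare Ki = IC50 / (1 + [tracer]/tracer Kd). Wherever the mutant binds more weakly, repeat the association assay up to correspondingly higher doses, compare raw amplitudes, and check occupancy in cells.

She should also run kinase-domain BRET across those doses, because type II compounds can still dimerize R509H. A series can be classified only if it binds the mutant normally and fails to dimerize it. Otherwise its requirement is unresolved, and these data give no reason to drop it from the peptide experiments.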